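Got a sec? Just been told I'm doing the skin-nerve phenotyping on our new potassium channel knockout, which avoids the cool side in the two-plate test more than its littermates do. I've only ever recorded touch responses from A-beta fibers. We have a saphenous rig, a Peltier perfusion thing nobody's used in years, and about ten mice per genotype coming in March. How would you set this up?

I'd record single C-fibers in the saphenous preparation, blind to genotype, and compare the proportion that respond to a standard cooling ramp. Start with the Peltier now: flush it, check its heat sink cooling, and measure what it delivers with a fine thermocouple at the skin. Then practice on five or six wild-types, because C-fiber spikes are smaller and harder to isolate than you're used to.

For the experiment itself, I'd do the following:

- Mount the skin corium side up in carbogenated synthetic interstitial fluid at 33 to 35°C, since a cooler bath may obscure fibers with warm thresholds.
- Find units electrically where possible, since probing misses mechanically insensitive cold receptors. Count those below about 1.2 m/s as C-fibers, and keep A-deltas, up to about 10 m/s, as a secondary group.
- Add a separate cold search in both genotypes, since a modest sample can miss sparse, strong responders, even mechanosensitive ones, making genotypes look alike. Pass a 1 cm³ ice cube slowly just above the corium, listen for brisk firing, and let the spot rewarm before testing. Log positive filaments out of all tested. Ice favors strong responders, so analyze these units separately and keep them out of the responder proportion.
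- Isolate each field with a small ring, with the thermocouple inside and recorded alongside the spikes.
- Record a minute of baseline, cool from bath temperature to about 5°C over 60 seconds, and allow five minutes between runs. Test mechanical responses, then cold, and leave heat and menthol until last because they alter later responses.
- Define a responder beforehand, for example at least three spikes above baseline expectation, and also measure threshold, total spikes and peak rate.

Aim for six to ten C-fibers per mouse in the main sample, using both legs and interleaving sex-matched littermates. If a quarter respond, that gives only 15 to 25 cold fibers per genotype, enough for large effects in common fiber types. Account for mouse in the analysis with a mixed model.

Spikes widen, change amplitude and slow down with cooling, so check the sorting by eye, and keep the cold outflow away from the nerve trunk. If the Peltier is dead, ice-cold buffer run into the ring works, though thresholds are less precise.

If the fibers look normal in both searches, try the tibial preparation, since the plate mainly contacts glabrous skin. DRG calcium imaging is better for detecting a modest change in responder numbers, so arrange to use ganglia from the same mice.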